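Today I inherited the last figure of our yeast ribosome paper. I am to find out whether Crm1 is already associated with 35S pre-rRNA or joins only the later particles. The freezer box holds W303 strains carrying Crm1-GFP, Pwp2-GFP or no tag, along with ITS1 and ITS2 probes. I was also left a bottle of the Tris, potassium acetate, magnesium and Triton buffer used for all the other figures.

First I must make a different binding and wash buffer: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and protease inhibitors, with NP-40 Alternative at 0.2% final. The inherited bottle could give me a beautiful Pwp2 lane while losing everything from Crm1, including 35S. I can skip adding Ran.

I'll chill cells for five minutes with 0.1 mg/ml cycloheximide and break them in low-salt HEPES/magnesium buffer. Each tube gets 15 A260 units in 250 µl, 500 µl phosphate buffer, RNase inhibitor and 25 µl anti-GFP beads. After two hours at 4°C and four washes, I'll save one fifth for protein and extract the rest.

I can only interpret an absent 35S band if Crm1 brings down its known cargoes above the untagged lane. Pwp2 should give 35S and 23S without 20S or 27S.

The recipe has only modest support, so I'll run some of the same extract in the old buffer. With EDTA present, I won't claim that the particles stay intact.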